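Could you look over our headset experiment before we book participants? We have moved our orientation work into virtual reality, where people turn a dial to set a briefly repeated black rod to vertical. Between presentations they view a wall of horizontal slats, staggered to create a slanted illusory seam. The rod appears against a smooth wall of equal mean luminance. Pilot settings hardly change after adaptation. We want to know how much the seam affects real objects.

Put the rod in front of a slatted wall. Aftereffects depend partly on background similarity, so your smooth wall could conceal transfer however carefully you equate luminance.

Reuse the adapting wall's size, luminances, and slat direction, width and spacing. Remove the stagger so that the seam disappears, and place the unbroken slats midway between the adapting positions.

Also render slats that stop before the rod, to check whether crossings matter. For a rod 0.1° wide, leave a 0.5° corridor with ends jittered by up to 0.3°.

For comparison, retain the smooth wall and add one with short, irregularly placed vertical slats. Equate mean luminance, and give both short-slat walls the same total slat length.

Counterbalance the blocks. On each wall, calculate mean adapted setting minus mean unadapted setting, then contrast matching and mismatching walls within each person. Check whether slats increase the scatter of settings, which would suggest a harder judgment.

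Include rod-to-rod adaptation, which should remain considerably stronger. Support for the background benefit is limited, so pilot its size in your headset.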